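What gets discarded is seldom a random sample, and today's reading gave me two examples. In estimating adaptive evolution, people often exclude very common variants. Where there's no recombination, this can hide harmful mutations that rode upward with beneficial ones, so too many fixed changes get credited to adaptation.

The other concerned crabs. One molting hormone is concentrated in small parts of a delicate storage organ, and losing those parts at dissection resembles hormone release. A data cutoff and a pair of forceps share no mechanism, yet both can remove the decisive portion before anyone counts.

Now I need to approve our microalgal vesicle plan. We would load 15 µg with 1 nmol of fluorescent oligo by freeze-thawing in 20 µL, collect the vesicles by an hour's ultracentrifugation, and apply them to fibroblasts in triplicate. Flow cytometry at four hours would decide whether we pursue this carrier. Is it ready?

Here too, a selection comes before the measurement, so anything it misses will count as never having existed. The spin is my cutoff, and unrecovered vesicles are my missing scraps of organ. As with the crab, the amount would read low, and we could abandon a useful carrier.

I know that mammalian preps this small can come through one ultracentrifugation with hardly any oligo signal, probably because the vesicles are lost. For algae it's only a suspicion, which comparing bead-captured fluorescence before and after spinning should settle.

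Dissection is unavoidable, but this spin is optional if naked oligo enters our cells poorly. Pending that recovery check, I'll prescribe the entire mixture in 250 µL per well, with uptake measured against 4 µM free oligo.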